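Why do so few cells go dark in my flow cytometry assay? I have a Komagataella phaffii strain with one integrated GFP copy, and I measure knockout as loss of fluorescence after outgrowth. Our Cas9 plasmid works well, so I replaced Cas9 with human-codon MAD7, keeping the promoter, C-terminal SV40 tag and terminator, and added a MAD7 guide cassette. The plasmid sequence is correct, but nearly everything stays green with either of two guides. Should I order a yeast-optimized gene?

**Best answer:** Change the tag first. SV40 is your nuclear localization signal (NLS), and although it serves Cas9 well in this yeast, it can cost MAD7 tenfold or more in editing. Replace it with one C-terminal copy of the NLS from K. phaffii Set7, just before the stop codon.

Keep your present plasmid as the control. If you can get other MAD7 coding sequences, build each with both signals, because the two choices interact. Hold the promoter and guide constant, using a 21-nucleotide spacer beside a PAM that starts with three thymines. After equal outgrowth, measure the dark fraction of live single cells against a no-guide control. Plate part of each transformation too, since low yield may signal toxicity.

Ordering a yeast-optimized gene is a gamble. It can leave you with few transformants and no editing, even with Set7. Too much nuclear nuclease might be the reason, but that is untested.

The evidence for Set7 comes from a narrow set of conditions, so sequence some dark clones and try your best construct at native loci before adopting it.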